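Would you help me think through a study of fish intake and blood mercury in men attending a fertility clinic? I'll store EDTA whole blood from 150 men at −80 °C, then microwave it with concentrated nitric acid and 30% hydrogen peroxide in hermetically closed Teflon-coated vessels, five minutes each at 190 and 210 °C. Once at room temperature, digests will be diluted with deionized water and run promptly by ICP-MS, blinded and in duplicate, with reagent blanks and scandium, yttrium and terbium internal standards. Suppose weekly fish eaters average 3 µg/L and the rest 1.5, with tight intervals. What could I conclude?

Mercury from fish circulates mainly as methylmercury bound within red cells, so whole blood captures it, and storage at −80 °C retains it. Hot nitric acid and peroxide then destroy the proteins and convert it to dissolved Hg(II). Vapour loss is conceivable at 210 °C, but the vessels are sealed, strongly oxidizing and opened only after cooling. Teflon adsorbs little mercury from strong acid. Dilution creates more opportunity for wall loss, but the solution remains acidic and is run promptly. Manufacturing the contrast would require losing half the mercury from one group alone, while a shared proportional loss would preserve the ratio.

In the instrument, mercury can linger in the tubing and spray chamber, and the internal standards will not fully track its ionization. Blanks should expose carryover, which would tend to narrow the difference in a mixed run order. A modest calibration bias would affect both groups alike, and a certified blood material would confirm the absolute values.

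The supported conclusion is that weekly fish eaters in this clinic population have about twice the total blood mercury of the others, an excess of about 1.5 µg/L. Dietary methylmercury is the likeliest explanation, although the assay does not distinguish mercury species, and the comparison establishes nothing about effects on fertility.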